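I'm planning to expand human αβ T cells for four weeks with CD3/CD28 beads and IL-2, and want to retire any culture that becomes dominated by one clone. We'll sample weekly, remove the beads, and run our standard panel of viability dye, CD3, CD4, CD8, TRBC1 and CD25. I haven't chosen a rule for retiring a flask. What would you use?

Any rule built on that panel would judge a two-way split by looking at one half. That is manageable while signals are clearly on or off, but a weak one has no second measurement to say what it represents.

In your flasks, the temptation would be to read a tight TRBC1-dim population as an emerging clone. Clinical samples stained for that isoform alone often show such populations spuriously, benign samples included, and nobody has established why. I suspect cultures could too, in which case you'd discard diverse, usable cells. Stimulation can also lower surface receptor, making dimness harder still to interpret.

Mark a TRBC1-dim population as indeterminate, and keep the flask until you've tested it properly. Add TRBC2 to the same tube, gate live CD4 and CD8 cells without reference to either isoform, and collect at least 200 events each. Diverse cultures should show both isoforms. Flag a gate with over 85% of one, checking that cutoff on cultures known to be polyclonal. If surface CD3 or TRBC is weak, repeat with cytoplasmic staining. Retire a flask only for demonstrated restriction, confirming your first few calls by Vβ analysis or rearrangement testing.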